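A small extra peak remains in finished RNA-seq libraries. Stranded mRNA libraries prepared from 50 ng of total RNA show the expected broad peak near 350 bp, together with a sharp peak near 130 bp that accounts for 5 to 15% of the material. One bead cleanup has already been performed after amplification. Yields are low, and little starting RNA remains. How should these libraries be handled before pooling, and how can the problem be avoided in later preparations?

The 130 bp peak is almost certainly adapter dimer. Remove it, because it clusters preferentially and wastes reads.

Since yields are low, pool uniquely indexed libraries first, balancing on molarity from 200 to 700 bp, then clean the pool with 0.8x beads. This limits handling losses, but keep half of each library back. Avoid overdrying the beads and elute in 15 to 20 µL.

Rerun the trace, aiming for under 0.5% dimer, and quantify by qPCR. If dimer persists, repeat the cleanup or gel purify. Should yield fall short, add three or four PCR cycles after dimer removal and clean again.

Next time, dilute the adapter as recommended for 50 ng, add it separately from the ligation mix, and clean twice after ligation. Check RNA integrity too, since degradation reduces poly(A) recovery and favours dimers.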